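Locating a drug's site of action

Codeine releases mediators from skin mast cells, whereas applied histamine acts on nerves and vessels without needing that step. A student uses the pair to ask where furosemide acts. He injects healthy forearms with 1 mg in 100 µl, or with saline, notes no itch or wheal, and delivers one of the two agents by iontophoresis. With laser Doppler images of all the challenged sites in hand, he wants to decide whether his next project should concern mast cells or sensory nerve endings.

The usual reasoning says that a change confined to codeine implicates mast cells, while a change in both responses lies downstream. However, a pretreatment that causes its own flare can enlarge both without modifying either. Such flare can occur with no itch or wheal. Allow about 3 cm² for 100 µl of saline and approximately twice that for this dose of furosemide. The extra 3–4 cm² could easily pass for sensitised nerves.

The student should proceed in this order.

1. Add sites that receive furosemide or equal-volume saline and no challenge, on opposite arms of the same volunteers. These are the decisive controls. A 0.1 mg dose is useful for checking that the excess is graded.
2. Acquire a baseline image of roughly 25 cm², then ten more at one-minute intervals after injection. Include scans matching the delay of the challenge measurements. Score itch and wheal separately.
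3. Use each site's baseline pixel mean plus two standard deviations as its cutoff. Multiply the number of adjoining pixels above it, around the puncture, by pixel area.
4. Calculate each volunteer's background at each time, B = furosemide alone − saline alone. Use the scatter of pilot differences to decide how many people are needed.
5. Separately for codeine and histamine, calculate C = furosemide with challenge − saline with challenge.
6. Report C − B with a confidence interval for each agent.

If C resembles B for both, the images demonstrate sensitisation at neither level. A clear remainder deserves follow-up, although overlapping flares may combine nonlinearly.

Nor does B prove a role for the transporter NKCC1. Injectable furosemide is alkaline, so a pH-matched vehicle would help, and an anaesthetised site would probe neural involvement. Because other groups' results are mixed and the sizes above are uncertain, he should verify B himself before choosing a project.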